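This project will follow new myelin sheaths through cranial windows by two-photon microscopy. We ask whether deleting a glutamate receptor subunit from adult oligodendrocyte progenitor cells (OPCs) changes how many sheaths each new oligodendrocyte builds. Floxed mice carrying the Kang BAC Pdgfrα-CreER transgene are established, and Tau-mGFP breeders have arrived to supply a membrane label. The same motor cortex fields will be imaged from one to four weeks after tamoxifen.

The imaging cohort will be bred with Rivers Pdgfrα-CreERT2, a separate line whose provenance we will verify. Assigning sheaths to a cell requires dark space around it. Our existing Kang driver is specific with Rosa26-YFP, but with Tau-mGFP it can fill the cortex with GFP at both ends of our imaging period, even after one tamoxifen dose.

Because that observation is limited and unexplained, surgery will await a histological pilot at days 7 and 30, including vehicle-treated and Cre-negative animals. GFP and PDGFRα staining must reveal separable lineage cells.

Rivers recombines roughly half of OPCs, and progenitors themselves will be among the green cells. Only cells bearing internodes will enter the sheath analysis, after we confirm that the labeled fraction of OPCs matches between genotypes.

Some green cells may retain the subunit, weakening any effect, so deletion will be measured independently. A parallel Kang cohort without Tau-mGFP will drink 0.2 mg/mL EdU from day 7 for about 24 days. Its density of EdU-positive, CC1-positive cells will test oligodendrocyte production under efficient deletion, although it cannot verify sheath counts.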